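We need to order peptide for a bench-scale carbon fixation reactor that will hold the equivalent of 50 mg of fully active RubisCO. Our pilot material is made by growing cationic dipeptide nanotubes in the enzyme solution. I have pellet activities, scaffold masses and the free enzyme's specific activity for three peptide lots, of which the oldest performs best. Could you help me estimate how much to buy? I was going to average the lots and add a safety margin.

Hold the order, because that average could lead you to buy around ten times too much. Your procedure exposes RubisCO to peptide monomers, which can inhibit it although completed tubes barely do. The oldest lot may have partly assembled on the shelf, so it cannot predict a fresh delivery.

Verify this with parallel assays containing no peptide, fresh peptide, or an equal concentration of isolated tubes. Then repeat the pilot with enzyme added last.

Give 10–20 mM peptide a short sonication and three days at room temperature. Collect the tubes at 400,000 g for an hour at 4 °C, and pour off the residual monomer. In fresh pH 8 buffer, combine about 0.8 mg/mL tubes with a series of RubisCO concentrations up to 1 mg/mL. After 16–20 hours at 4 °C, pellet, resuspend and assay.

Calculate active loading as L = pellet activity / (free-enzyme specific activity × scaffold mass). You need 50/L mg of tubes. Divide that by the fraction of powder recovered as tubes, then add your margin. Before purchasing, confirm L with independent lots and after washes containing up to 300 mM salt.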